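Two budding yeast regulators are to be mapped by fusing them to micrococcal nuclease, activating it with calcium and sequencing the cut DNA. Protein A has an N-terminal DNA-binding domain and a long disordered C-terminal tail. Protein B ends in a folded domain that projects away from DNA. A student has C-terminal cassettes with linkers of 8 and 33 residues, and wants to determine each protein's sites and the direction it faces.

**1. Which cassette should serve both proteins?**

Choose the 33-residue version. A suitable, mostly hydrophilic linker has eight vector residues followed by 3×FLAG and a few joining residues. The epitope provides most of the span, so it belongs between regulator and nuclease.

Eight residues might seem more precise, but A's tail probably sets its reach, so trimming would gain little. For B, trimming could leave the nuclease unable to touch DNA. Reach is only a likely explanation for such failures, because the evidence is sparse and does not separate length from composition. Test a short linker only in parallel with the long one for each protein, and lengthen any expressed but inactive fusion before doubting that it binds.

**2. How should the student seek directional information?**

She should choose the terminus held closest to bound DNA. For A, that suggests an N-terminal fusion, since the tail could deliver cuts to either flank. For B, she should inspect the other end and consider tagging it too. Cleavage on one flank indicates orientation, whereas cleavage on both remains compatible with oriented binding.

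**3. How should she sample and analyze the cuts?**

She should call sites and direction about 30 seconds after calcium addition, using strong motifs (p < 0.001) for direction because weak ones can lack asymmetry. After aligning by motif strand, she averages fragment ends at each base across 100 bp windows. She calculates counts × genome size ÷ mapped fragments and subtracts identically normalized free nuclear nuclease. Before comparing flanks, she checks that known sites exceed random regions, typically by around tenfold or more.

A 20-minute sample is optional. Its poor-motif peaks need independent confirmation, as the control cannot exclude stray cuts near real sites. She can screen them by giving random sites the same motif search and alignment, then comparing DNA shape and proximity to strong sites.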